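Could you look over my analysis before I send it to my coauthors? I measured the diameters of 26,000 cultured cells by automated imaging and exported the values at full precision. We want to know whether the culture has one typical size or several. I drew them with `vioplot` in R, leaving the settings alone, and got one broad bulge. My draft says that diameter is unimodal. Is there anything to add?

Run Hartigan's dip test on the raw diameters before keeping that sentence: `diptest::dip.test(x)`. A small p-value is evidence against unimodality, whatever your figure shows. Default `vioplot` can merge equal groups about 2.5 within-group standard deviations (SD) apart, probably by oversmoothing, and having 26,000 cells does not protect you.

Next, redraw the data with `DataVisualizations::MDplot` and a finely binned histogram. Look for a valley that both show, and ignore little ripples. Add a Gaussian centred on the median, with SD equal to the interquartile range divided by 1.349. Shoulders or a flat top against that curve hint at a mixture. Check any feature against the quantiles, the range and D'Agostino's skewness test.

Then find out what you could have missed. Simulate 26,000 values from one group, and from two groups 2 to 3 SD apart, about 100 times per setting, and apply the same functions.

Name the test and plotting function in your paper. If nothing turns up, write "no evidence of multimodality" and give the separation you could have detected.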